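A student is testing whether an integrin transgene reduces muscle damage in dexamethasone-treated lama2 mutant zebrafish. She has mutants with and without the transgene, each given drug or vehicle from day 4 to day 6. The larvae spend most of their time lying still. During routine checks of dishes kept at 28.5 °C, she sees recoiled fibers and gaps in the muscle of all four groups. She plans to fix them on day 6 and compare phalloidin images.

**Question 1. Does the larvae's inactivity make her plan unsuitable?**

No. Inactivity is a concern when steroid-treated larvae have induced atrophy genes but intact-looking muscle, probably because weakened fibers bear too little strain to detach. In that case, letting awake larvae swim at 39 °C for about an hour before fixation can uncover hidden differences. Her larvae already show recoiled fibers at their normal temperature, so their fragility is visible. She should fix directly as planned. Extra stress could kill larvae or damage every group so badly that differences disappear.

**Question 2. How should she collect and score the samples?**

She should use at least 20 larvae per group across three independent experiments, keeping them at 28.5 °C until treatment ends. After recording deaths, she anesthetizes them in 0.2 mg/mL tricaine and promptly fixes them in 4% paraformaldehyde at 4 °C for at least 18 hours. She then washes, permeabilizes, and stains them with fluorescent phalloidin. A colleague codes the samples so that she can image the same trunk region in each without knowing its group. For each larva, she counts fibers that have pulled away from somite boundaries, leaving curled stumps and gaps.

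**Question 3. How should she analyze and describe the counts?**

She should define severity classes before decoding the samples. Classes of 0, 1–6, and 7 or more detached fibers are one option, although severe dystrophy may need higher boundaries. She compares the distributions with and without the transgene by chi-square test, or by an exact test if counts are sparse. The vehicle groups show whether any benefit also occurs without the steroid. She should report deaths alongside the scores and check that transgenic larvae are not simply less active. Her conclusion will concern spontaneous detachment under standard rearing conditions.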